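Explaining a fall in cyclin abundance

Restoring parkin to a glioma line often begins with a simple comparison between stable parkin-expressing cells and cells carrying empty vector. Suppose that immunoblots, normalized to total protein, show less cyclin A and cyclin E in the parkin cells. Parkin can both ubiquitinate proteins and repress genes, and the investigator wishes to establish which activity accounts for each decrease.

Catalytic-cysteine mutants can lose both activities, making repression look like degradation. Instead, fuse an N-terminal nuclear export signal (NES) to intact parkin. Verify nuclear depletion, match expression to wild type (WT), and measure target protein and mRNA alongside empty vector (EV). The fusion should lose mRNA repression.

For protein, calculate R = (EV − NES)/(EV − WT). Values near zero support repression, while values near or above one suggest that cytoplasmic degradation suffices. Validation is limited, and export also removes nuclear degradation, so confirm with promoter and half-life assays.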